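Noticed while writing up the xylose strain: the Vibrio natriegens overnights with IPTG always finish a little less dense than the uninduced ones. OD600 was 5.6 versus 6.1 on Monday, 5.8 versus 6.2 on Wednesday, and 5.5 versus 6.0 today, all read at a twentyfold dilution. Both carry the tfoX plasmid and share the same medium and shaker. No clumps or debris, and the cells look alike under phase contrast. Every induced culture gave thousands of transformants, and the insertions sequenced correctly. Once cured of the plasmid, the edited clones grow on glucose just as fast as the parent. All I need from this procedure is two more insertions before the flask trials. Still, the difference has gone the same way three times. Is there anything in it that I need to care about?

No, nothing here needs fixing, and I would make the last two insertions exactly as you made the others.

The difference may well be real, but it is only about 8%, and a small cost is what you would expect from induction. The cells are overproducing TfoX and switching on the competence machinery, which diverts resources from growth and can also slightly change how they scatter light. The results that matter are all good: you get thousands of transformants, the insertions are correct, and the cured clones grow like the parent. The flask trials will use those cured clones, so the burden of induction will be gone.

I wouldn't lower the IPTG or run extra controls, since a denser overnight would gain you nothing. Just freeze the current intermediate while it still carries the plasmid, so that you can resume from there, then sequence and cure the final strain as usual. For the write-up, it is enough to say that induced overnights reached a slightly lower OD600 than uninduced ones, averaging 5.6 versus 6.1 across three experiments.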